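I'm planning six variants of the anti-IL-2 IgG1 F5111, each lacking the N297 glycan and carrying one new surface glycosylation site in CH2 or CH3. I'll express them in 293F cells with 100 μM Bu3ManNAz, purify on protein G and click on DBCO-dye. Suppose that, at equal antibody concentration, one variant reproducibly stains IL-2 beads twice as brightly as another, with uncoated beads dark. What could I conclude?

Your bead signal is the amount of antibody bound multiplied by the fluorescence per antibody, so the question is which of those is likelier to differ twofold.

One possibility is that a mutation or new glycan disturbs the antibody and weakens IL-2 binding. To explain your result, it would have to halve bead occupancy. All six variants have identical Fabs, separated from CH2 and CH3 by a flexible hinge, and all share the loss of the N297 glycan. Fc changes can affect stability and Fc receptor binding, but they rarely alter antigen recognition much. Bivalent binding to a coated bead also tends to mask modest affinity changes. Barring a badly folded or aggregated variant, this is unlikely, and the dark uncoated beads argue against general stickiness or free dye.

Fluorescence per antibody can vary much more easily. Bu3ManNAz supplies azides mainly as sialic acids, so a site must be glycosylated, processed to a complex glycan, sialylated and accessible to DBCO before it carries dye. Each step depends on the local protein surface, and together they can readily produce a twofold difference. Local quenching could contribute, but is less likely to dominate for a dye at the end of a flexible glycan.

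You can reasonably conclude that the brighter variant is the better staining reagent under these conditions, most likely because its site carries roughly twice as much dye per antibody. The result does not show that it binds IL-2 better, or identify which step of glycan processing or labelling is responsible. To confirm the reading, measure the dye-to-protein ratio and detect bead-bound antibody with an anti-Fab reagent in another colour. I would expect similar binding, with the dye ratio tracking brightness.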